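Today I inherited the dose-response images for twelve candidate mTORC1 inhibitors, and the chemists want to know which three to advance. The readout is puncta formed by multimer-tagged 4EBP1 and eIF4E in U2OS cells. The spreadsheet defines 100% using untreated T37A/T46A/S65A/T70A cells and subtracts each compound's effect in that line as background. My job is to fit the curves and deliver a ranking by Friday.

My ranking will only be as good as that reference. The quadruple mutant still adds puncta when mTORC1 is inhibited. Its untreated value therefore sets 100% too low, and subtracting its drug response removes real activity. I will drop the subtraction and disqualify nobody's compound on that basis.

For a proper ceiling, I need 4EBP1 with every serine and threonine mutated to alanine. An alanine-substituted RAIP docking motif could serve too, though less is known about it. I will trust either only if it is equally high with vehicle and with 50 nM Torin1 after about 12 hours. Reports from other labs conflict, so wild type and the old mutant go on that plate to show how large our error is.

Meanwhile, I can rescore the wild-type images as the percentage of cells above ten puncta, within common fluorescence bins, and fit those curves. Friday's ranking will be provisional. Before anything advances, I want binding-defective Y54A/L59A cells to flag aggregation, plus endogenous phospho-S6K and phospho-4EBP1 blots, because images cannot separate kinase inhibition from phosphatase effects.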